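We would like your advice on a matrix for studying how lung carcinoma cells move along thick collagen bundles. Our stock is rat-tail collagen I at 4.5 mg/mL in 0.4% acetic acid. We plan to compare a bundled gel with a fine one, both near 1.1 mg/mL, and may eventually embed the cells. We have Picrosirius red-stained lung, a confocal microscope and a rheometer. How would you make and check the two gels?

Use ordinary gelation for the fine gel, and try crowding with 8 kDa polyethylene glycol (PEG) for the other. Left to itself, your collagen forms a marrow-like mesh, whereas this PEG can produce long bundles as thick as those in lung. Setting gels at 4 °C may not achieve the same thing, although the evidence is sparse. You can include a cold gel in the pilot to find out.

1. Order the right size. At equal fractional volume occupancy, 35–300 kDa PEG gives intermediate fibers and 1000 kDa gives short ones. Either higher viscosity or lower mass concentration might be responsible.
2. Make a PBS stock at 200% occupancy, which becomes 100% in the gel. Start near 400 mg/mL. That assumes a hydrodynamic radius of 2.5 nm, so bracket the concentration.
3. Halve your collagen concentration with 2× MEM, titrate to pH 7.5 with NaOH and combine it with an equal volume of PEG stock.
4. Leave the cells out at first. Cast triplicates at 0%, 50% and 100% occupancy, give them one hour at 37 °C and wash twice in PBS. Fiber sizes may vary with the collagen preparation, so this day is well spent.
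5. Collect confocal reflectance images with fixed settings. Run one ridge-detection analysis on both the gels and your stained lung to compare lengths and widths.
6. Put both gel types on the rheometer. The bundled one can be some five times stiffer, so do not assign differences in movement solely to fiber structure.
7. Include 400 Da PEG at matched osmotic pressure as a low-crowding control. Matching will not protect embedded cells from osmotic stress, so test their viability.

If the pilot yields clumps or a finer mesh, change the PEG concentration or the method. If it yields well-distributed bundles closer to lung, with acceptable stiffness and viability, use that recipe for the migration experiments.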